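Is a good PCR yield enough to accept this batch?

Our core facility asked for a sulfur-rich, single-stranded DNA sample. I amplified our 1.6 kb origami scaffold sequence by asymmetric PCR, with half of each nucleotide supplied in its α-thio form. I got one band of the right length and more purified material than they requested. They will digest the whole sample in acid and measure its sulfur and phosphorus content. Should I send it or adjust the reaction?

Best answer: Heavy thio substitution spoils origami folding long before it stops synthesis, so yield is misleading when the strand has to assemble. For wireframe particles headed into serum, you would stay near 15–20%. Your sample, however, goes straight into acid and never has to pair with a staple. That limit does not apply, and length, purity and quantity are the right criteria. Make sure free nucleotides have been removed, then send it. Label the 50% as the reaction mixture's composition, since their analysis will establish how much sulfur was actually incorporated.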